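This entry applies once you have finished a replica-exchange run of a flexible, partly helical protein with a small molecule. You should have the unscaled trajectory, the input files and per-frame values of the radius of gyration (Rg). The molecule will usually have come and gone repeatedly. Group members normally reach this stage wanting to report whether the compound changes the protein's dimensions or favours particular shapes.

1. **Simulate the protein alone (apo), matching force field, box, temperature ladder and length.** This matters most. Ligand-run frames without contacts can be about 1 Å too expanded despite apparent convergence, which mimics compaction on binding. Without apo, record the ligand's effect as undetermined.

2. **Label frames bound at heavy-atom separations within 6 Å.** A fixed rule keeps analyses comparable.

3. **Calculate Rg(bound) − Rg(apo).** Combine blocking errors in quadrature, because both means are uncertain.

4. **Report Rg(unbound) − Rg(apo).** Evidence on its usual size and sign is limited. A mismatch rivalling the bound–unbound gap disqualifies that gap as evidence of compaction. Independent repeats test whether it persists.

5. **Plot −RT ln P(Rg, Sα) for apo and bound ensembles.** Here Sα = Σ(1 − x⁸)/(1 − x¹²), with x each six-residue window's ideal-helix RMSD divided by 0.8 Å. Mean size can conceal a shift toward compact helices.

6. **Compare compact helical populations.** Set the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Vary both, since real shifts should survive.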